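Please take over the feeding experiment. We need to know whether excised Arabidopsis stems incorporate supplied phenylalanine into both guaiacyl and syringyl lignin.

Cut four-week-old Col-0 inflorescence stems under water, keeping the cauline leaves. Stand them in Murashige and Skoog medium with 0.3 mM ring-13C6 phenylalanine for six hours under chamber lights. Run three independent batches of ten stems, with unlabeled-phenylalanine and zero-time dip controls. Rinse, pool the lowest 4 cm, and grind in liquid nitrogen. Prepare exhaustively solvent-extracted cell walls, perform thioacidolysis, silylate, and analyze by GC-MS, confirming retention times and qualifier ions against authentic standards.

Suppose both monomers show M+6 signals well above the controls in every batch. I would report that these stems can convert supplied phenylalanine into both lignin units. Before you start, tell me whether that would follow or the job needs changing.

My first question is whether six hours delivers enough label to see against the lignin already present. A leafy stem might transpire roughly 20 to 100 microliters an hour, drawing in about 40 to 180 nanomoles of phenylalanine overall. Its lowest 4 cm might hold a few milligrams of wall, containing roughly one or two micromoles of lignin units. If only a tenth of the label were deposited there, enrichment would be a few tenths of a percent to about two percent, which GC-MS can reasonably detect. Internal phenylalanine will dilute the label, and syringyl deposition may lag in young stems, but both would weaken a signal, and neither would create one.

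Next I wonder whether unincorporated label could masquerade as lignin. Soluble precursors may be far more enriched than the polymer, so carryover deserves thought. However, exhaustive extraction removes free monolignols, their glucosides and small oligomers. Phenylalanine retained in protein cannot give the diagnostic thioethylated monomers, which arise from cleavage of lignin's beta-aryl ether bonds.

Could something else supply the extra six mass units? The main guaiacyl and syringyl fragments retain the ring, so they should move from m/z 269 to 275 and from 299 to 305. Natural carbon and silicon isotopes contribute very little that far out, and the unlabeled control measures that contribution along with coeluting compounds. The dip control covers label that merely sticks. Breaking down and recycling the ring would scatter its carbons instead of preserving all six together.

Wounding and an elevated phenylalanine supply could alter the rate of synthesis or the ratio between units. That would matter for estimating flux in intact plants, but your claim concerns only what these excised stems can do.

I would go ahead as planned. If both M+6 signals clearly exceed the controls in every batch, I see little risk of a misleading result, and I am confident that your conclusion would follow.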